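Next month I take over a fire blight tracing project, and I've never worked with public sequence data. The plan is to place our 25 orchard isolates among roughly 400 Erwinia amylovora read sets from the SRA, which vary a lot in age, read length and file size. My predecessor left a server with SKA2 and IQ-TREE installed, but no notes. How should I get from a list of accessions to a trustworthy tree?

I would use SKA2 and IQ-TREE, which suit such a clonal organism, and put most of the effort into screening the reads. Rehearse on 20 samples first.

Download the metadata from SRA Run Selector, keep Illumina whole-genome runs, merge runs from the same BioSample and remove laboratory mutants. Fetch reads with prefetch and fasterq-dump, trim with fastp and check for contamination with Kraken2. Calculate depth as trimmed bases divided by 3.8 Mb, since file size misleads. Keep samples above about 30× and downsample very deep ones to 80×. Treat your own isolates identically.

Run ska build with k of 31. The default minimum count of 5 suits deep samples, but near 20× it can discard most real SNPs, making isolates look too similar. Short or poor reads yield fewer usable k-mers at the same depth, so run ska cov on those sets and on any valuable ones below 30×. Build them with the cutoff it indicates, usually about 3 at 20×, and combine the files with ska merge. Use ska distance to spot divergent genomes, such as Rubus strains, and set them aside, because split k-mers miss closely spaced SNPs. Then run ska map against the CFBP 1430 chromosome, masking repeats and ambiguous bases, and drop samples missing more than about 10% of it.

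Extract variable sites with snp-sites and run IQ-TREE with GTR+G and 1,000 ultrafast bootstraps. Supply constant-site counts from snp-sites -C on the full alignment through -fconst, so that branch lengths aren't inflated. Root on a close relative outside your clade of interest, and treat support below 95 as unresolved.

To judge the tree, check that the Widely Prevalent, Eastern and Western North American clades reappear and that grouping doesn't follow depth or read length. Leave a few duplicate runs unmerged, as their differences estimate your false SNP rate. Unusually long terminal branches often mean bad data.

Finally, reanalyse your isolates and their nearest neighbours with Snippy and a close reference, which is also the fallback for shallow or very short reads. Near-identical strains occur years and countries apart, so naming a source will also take nursery and planting records.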